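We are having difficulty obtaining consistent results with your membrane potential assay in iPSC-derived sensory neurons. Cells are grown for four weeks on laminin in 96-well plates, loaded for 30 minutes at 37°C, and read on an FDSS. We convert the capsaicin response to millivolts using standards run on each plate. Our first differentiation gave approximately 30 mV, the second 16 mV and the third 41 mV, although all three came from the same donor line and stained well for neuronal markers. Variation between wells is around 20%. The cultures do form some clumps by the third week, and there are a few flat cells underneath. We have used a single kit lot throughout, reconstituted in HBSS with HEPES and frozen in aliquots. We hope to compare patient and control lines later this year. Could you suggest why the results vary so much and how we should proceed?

The likeliest cause is that your differentiations contain different proportions of capsaicin-responsive neurons. TRPV1 expression varies considerably between batches and is often low at four weeks, which general neuronal markers will not reveal. The FDSS averages the whole well, so your mV figure reflects how many cells respond as well as how strongly. I would proceed in this order:

1. Count the responders. Image Fluo-4 in sister wells, applying 1 µM capsaicin followed by 50 mM KCl to identify excitable cells. If the responding fraction tracks the plate signal across batches, you have the explanation. Maturing to six or eight weeks with consistent, fresh NGF often helps.
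2. Check the conversion using your existing data. Compare the raw capsaicin ΔF/F0 and the standard slopes for all three batches. If the responses agree but the slopes differ, calibration is introducing the variation. For potassium standards, the slope of ln(F/F0) against ln(K) above 10 mM should be roughly 0.6 to 0.7 with the blue FLIPR dye, though whole wells and warmer reads may differ. A much shallower batch may be depolarising less than Nernst predicts, which inflates its mV values. These standards also depend on resting potential and recruit the flat cells, so I would report capsaicin as a percentage of the KCl response and reserve mV for patch recordings.
3. Reduce the flat cells and clumps, which probably explain much of the 20% well variation. Try a brief early antimitotic treatment, such as 1 µM cytarabine for 24 hours, after checking toxicity. Seed a counted single-cell suspension on polyornithine or PEI beneath the laminin, and use gentle half-medium changes.
4. Standardise the stimulus. Dilute capsaicin freshly, dose each well only once because TRPV1 desensitises, and fix the reading temperature. Include vehicle and 10 µM capsazepine controls, with about six wells per condition.

The kit is an unlikely cause, although a frozen reference batch of neurons in each run would reveal any drift.

For the patient study, differentiate patient and control lines side by side at least three times, using several donors or isogenic pairs, and treat wells as technical replicates. Set acceptance criteria on the controls beforehand. If batch variation remains this large, make single-cell calcium imaging your main readout and confirm by current clamp.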